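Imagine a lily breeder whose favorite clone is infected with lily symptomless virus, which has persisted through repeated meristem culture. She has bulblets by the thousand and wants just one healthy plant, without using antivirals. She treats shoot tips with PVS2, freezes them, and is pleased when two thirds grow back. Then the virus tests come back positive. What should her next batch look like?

That generous regrowth is the clue, because it suggests infected cells are being protected too. She should keep extending the time in PVS2, still freezing afterward, until only three to five tips in a hundred produce shoots. Stopping halfway will probably leave the virus in place. So will skipping the freeze, or killing tips through too little protection. Prolonged solution stress and freezing seem to be needed together. This idea rests on sparse potato evidence, so she must find the timing for lily herself, test every regenerant, and recheck negatives months later.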